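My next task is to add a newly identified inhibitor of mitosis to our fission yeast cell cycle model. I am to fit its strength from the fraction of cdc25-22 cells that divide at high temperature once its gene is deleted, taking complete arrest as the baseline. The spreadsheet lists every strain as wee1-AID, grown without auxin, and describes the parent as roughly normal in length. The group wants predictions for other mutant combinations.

Such division counts reflect the deletion plus whatever the tag does unaided. A degron can lower Wee1 without induction, perhaps mildly affecting the parent yet rescuing cdc25-22, so my parameter could absorb that rescue and distort every prediction. Before fitting, I will request an anti-Wee1 blot of stage-matched tagged and untagged cells, plus replicate counts for cdc25-22 and the double mutant in both backgrounds. I will fit the untagged difference, double minus single, and model reduced Wee1 separately if the tag matters.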